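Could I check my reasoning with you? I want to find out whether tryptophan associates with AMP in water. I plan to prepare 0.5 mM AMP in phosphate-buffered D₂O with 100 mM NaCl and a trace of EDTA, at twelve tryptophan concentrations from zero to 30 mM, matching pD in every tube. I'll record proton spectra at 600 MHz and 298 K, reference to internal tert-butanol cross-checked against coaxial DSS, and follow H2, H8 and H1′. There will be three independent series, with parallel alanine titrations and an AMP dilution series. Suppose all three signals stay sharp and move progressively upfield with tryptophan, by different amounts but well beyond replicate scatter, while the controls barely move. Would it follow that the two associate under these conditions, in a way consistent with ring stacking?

An upfield shift is what I would expect if adenine spent part of its time over the face of an indole ring, so the question is whether anything else could produce the same pattern. Protonation is my first candidate, since the AMP phosphate titrates near neutrality and H8 senses its charge. However, pD is matched in every tube, the salt keeps ionic strength nearly constant, and alanine tests the effect of adding a zwitterion. EDTA makes interference from trace metals unlikely.

Referencing deserves more thought, because an aromatic solute can associate with a standard and shift it. DSS is isolated in the coaxial insert, and comparing it with internal tert-butanol should expose any substantial drift. Moreover, a referencing error or a change in bulk susceptibility would move all three signals equally. Different displacements point to local changes around the individual protons.

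AMP can stack with itself, but that should be slight at 0.5 mM, its concentration is fixed, and the dilution series checks it. Tryptophan at 30 mM is below its solubility limit, roughly 50 mM at this temperature. It may self-associate a little, which would complicate a fitted binding constant, but it could hardly shield AMP protons selectively without coming close to them. Sharp, steadily moving lines fit fast exchange and argue against large aggregates. The curves may not saturate, although that limits estimates of affinity and stoichiometry, neither of which is being claimed. Movement of H1′ is also reasonable, because it sits beside the base, within reach of the ring current.

I would go ahead as planned and accept the proposed reading if the results look as described. I am fairly confident that they would show association under these conditions, possibly weak and transient, with little risk that a solution or referencing artefact explains them. The shifts would not establish a unique geometry, but describing them as consistent with ring stacking claims no more than the measurements support.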